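What does an inhibitor reveal when the quantity measured is a balance? Aminooxyacetate is used to block bacterial hydrogen sulfide production, yet it can increase release, probably by inhibiting related enzymes that consume the gas. Any reagent that touches both supply and removal gives a result that cannot be assigned to either alone.

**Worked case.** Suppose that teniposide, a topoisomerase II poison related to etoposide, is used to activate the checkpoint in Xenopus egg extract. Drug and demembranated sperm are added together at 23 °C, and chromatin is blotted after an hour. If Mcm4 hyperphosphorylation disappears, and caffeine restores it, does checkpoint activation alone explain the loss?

Here supply is the kinase Cdc7, and removal is a phosphatase recruited by the checkpoint. A drug present during nuclear assembly might reach both, so that the checkpoint appears sufficient when caffeine shows only that it is necessary.

Etoposide added with sperm can trap topoisomerase II on decondensing chromatin, stunt nuclei and reduce bound Cdc7 independently of the checkpoint. Dephosphorylation probably prevails only once that normally abundant kinase runs short. The evidence varies among laboratories, and its extension to teniposide needs testing.

Compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine. Small nuclei and caffeine-resistant Cdc7 loss after early addition would indicate a second effect. Base conclusions on addition at about 30 minutes, with nuclear formation and checkpoint activation both confirmed.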